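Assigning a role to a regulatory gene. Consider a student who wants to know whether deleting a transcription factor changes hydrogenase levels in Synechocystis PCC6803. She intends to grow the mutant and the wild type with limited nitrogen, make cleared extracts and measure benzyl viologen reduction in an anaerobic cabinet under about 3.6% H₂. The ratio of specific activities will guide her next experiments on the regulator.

The cabinet alone will not sustain her assay, because net dye reduction halts after about half an hour. She should desalt each extract into anoxic buffer and then add 2.5 mM reduced glutathione. The reaction then peaks at roughly twice the rate and lasts more than two hours.

Oxygen must still be excluded. Seconds in air remove about 90% of the initial rate, enough to imitate a regulatory defect, and glutathione brings only slow, partial recovery. She should calculate her ratio from maximal rates per milligram in identically treated extracts that have never met air.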